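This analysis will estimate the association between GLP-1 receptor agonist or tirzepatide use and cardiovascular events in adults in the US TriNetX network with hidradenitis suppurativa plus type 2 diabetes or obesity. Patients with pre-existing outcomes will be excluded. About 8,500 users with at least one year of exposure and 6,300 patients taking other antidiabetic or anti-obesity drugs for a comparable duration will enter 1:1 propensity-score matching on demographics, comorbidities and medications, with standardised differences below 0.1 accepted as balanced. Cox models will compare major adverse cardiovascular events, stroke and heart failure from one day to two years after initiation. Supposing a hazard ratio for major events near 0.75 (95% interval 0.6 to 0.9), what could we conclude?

A hazard ratio of 0.75 corresponds to a 25% lower rate of major events among users, with the interval compatible with reductions of about 10% to 40%. It applies to the matched population, which can contain at most 6,300 pairs, once balance has been confirmed.

Requiring a year of treatment while counting events from day one raises the question of immortal time, since every included user must have survived and stayed on treatment for that year. This would manufacture a benefit if comparators could enter without meeting a similar condition, because early deaths and illness-related dropouts would then accumulate in their arm alone. Here, however, comparators must also have taken their drugs for a comparable duration, and both clocks start at initiation. Both arms therefore have the same guaranteed survival and both consist of people who persisted with treatment.

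To produce 0.75 from no effect, the duration rule would have to remove roughly a quarter of the users' events over and above the share it removes from comparators. If about half of events fall in the first year, that means an extra loss of around half of the users' early cases. Such a difference is unlikely, particularly as a nonfatal cardiovascular event is usually a reason to continue a GLP-1 agonist. The shared rule mainly lowers absolute risks in both arms and defines whom the estimate describes.

We would conclude that, among adults with hidradenitis suppurativa and diabetes or obesity who remain on treatment for at least a year, GLP-1 receptor agonist or tirzepatide use is associated with a roughly 25% lower hazard of major cardiovascular events over two years than the comparator drugs. This would be reported as an observational association consistent with cardiovascular benefit, with stroke and heart failure each read from its own estimate.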